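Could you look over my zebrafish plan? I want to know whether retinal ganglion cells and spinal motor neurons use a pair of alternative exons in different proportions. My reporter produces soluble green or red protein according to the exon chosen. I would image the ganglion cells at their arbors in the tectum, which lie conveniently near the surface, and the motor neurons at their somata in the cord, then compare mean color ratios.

Measure both types at their somata. In larval fly motor neurons, reporters for mutually exclusive cacophony exons favor the dominant exon more at terminals than in cell bodies, perhaps through selective transport and local translation of reporter RNA. Should your reporter do likewise, location could masquerade as a cell-type difference.

Before using any arbor data interchangeably, image both sites of each identified type in a few fish, with matched, unsaturated settings, and confirm agreement within the precision you need. For this comparison, collect retinal and spinal somata and report somatic ratios.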